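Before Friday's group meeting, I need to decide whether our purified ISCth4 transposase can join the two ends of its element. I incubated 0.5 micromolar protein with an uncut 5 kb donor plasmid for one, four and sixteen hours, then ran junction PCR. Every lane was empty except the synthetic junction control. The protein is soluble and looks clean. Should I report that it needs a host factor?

Reporting a host-factor requirement now could mislabel a working enzyme. Your uncut donor is presumably supercoiled, which can keep ISCth4 from making detectable Figure-eight junctions even though supercoiled targets favor its integration step. Cut the plasmid once in the backbone, preserving both ends and flanks, and only then add protein. Digesting your finished reactions will not rescue them. Run equal supercoiled donor in parallel, include no-protein and linear single-end controls, and sequence any junction band. The evidence for this preference is narrow, so rely on that side-by-side test for your construct.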